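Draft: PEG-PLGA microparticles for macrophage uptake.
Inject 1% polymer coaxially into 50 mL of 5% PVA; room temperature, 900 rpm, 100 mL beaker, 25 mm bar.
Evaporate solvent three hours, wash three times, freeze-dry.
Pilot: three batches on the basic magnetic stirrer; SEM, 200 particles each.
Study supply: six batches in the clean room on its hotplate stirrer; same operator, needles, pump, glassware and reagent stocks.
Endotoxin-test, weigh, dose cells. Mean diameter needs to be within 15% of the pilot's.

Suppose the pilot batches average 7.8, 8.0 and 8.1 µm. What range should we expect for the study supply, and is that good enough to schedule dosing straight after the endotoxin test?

The pilot means average about 8.0 µm, so the acceptable window is roughly 6.8 to 9.2 µm. Their standard deviation of about 0.15 µm suggests that another batch made on the same apparatus would probably fall between 7.2 and 8.7 µm, allowing for there being only three. That interval describes repeatability on one stirrer and contains no information about moving to another.

Suppose the study batches pass the endotoxin test, give a normal yield and are taken up by macrophages. Particles of 8 µm would do all that, but so could particles of 6 or 10 µm. If uptake were poor instead, oversized particles would be hard to distinguish from an effect of the PEG surface. Nothing after the pilot measures diameter, and dosing by weight compounds any shift, since particles 20% wider are about 42% fewer per milligram.

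Keeping the operator, needles, pump, glassware and stocks largely removes injection rate, vessel geometry and solution viscosity as causes of drift. The heater should not matter if left off. The stirrer's drive, however, supplies the shear that breaks up droplets, and two instruments set to 900 rpm need not turn the bar equally fast in viscous 5% PVA. Dial accuracy, regulation under load and magnetic coupling can all differ. If stirring controls breakup, diameter varies roughly as speed to the power of minus 1.2, so running about 11% slower would use the whole allowance. The coaxial injection may set much of the size and soften that dependence, but the pilot does not show whether it does.

The six batches are therefore likely to agree with one another, around a mean that may well be near 8 µm but cannot be bounded from these data. Dosing should wait for SEM of 200 particles from each batch, which can run alongside the endotoxin test. Batches averaging 6.8 to 9.2 µm can be dosed as soon as they clear it. Any outside that window should be remade, with faster stirring if too large and slower if too small.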